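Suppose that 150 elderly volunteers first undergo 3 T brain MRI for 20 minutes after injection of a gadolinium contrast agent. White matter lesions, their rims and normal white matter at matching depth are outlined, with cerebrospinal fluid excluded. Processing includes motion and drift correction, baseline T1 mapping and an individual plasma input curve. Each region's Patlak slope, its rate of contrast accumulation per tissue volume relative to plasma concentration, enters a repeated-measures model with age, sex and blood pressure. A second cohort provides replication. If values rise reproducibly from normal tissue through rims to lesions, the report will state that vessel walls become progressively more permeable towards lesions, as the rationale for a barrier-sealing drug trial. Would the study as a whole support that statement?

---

The Patlak slope measures how quickly contrast accumulates in a volume of tissue, so we need to ask what besides leakier walls could raise it. Lesions hold more water and have a longer T1, which changes the signal produced by a given amount of gadolinium, but baseline mapping handles that. Drift and cerebrospinal fluid contamination are also reasonably covered.

The 20-minute window could matter if contrast returned to the blood faster from normal tissue, which has less extracellular space. Taking an illustrative slope of 0.0005 per minute and an extracellular fraction of 0.2, interstitial concentration reaches only about 5% of the average plasma level, so backflow should be minor. Lower blood flow in lesions is similarly harmless, since plasma flow of around 0.1 per minute exceeds that leak some two hundredfold.

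With delivery not limiting, the slope approximates wall permeability multiplied by vessel surface area per tissue volume. That second factor is unmeasured, and we cannot assume it is constant across regions where vessels may dilate, become tortuous or disappear, although studies disagree on whether lesions and rims end up with more or less plasma volume. A 30% higher slope could mean 30% leakier walls or 30% more wall. Capillary loss is common in lesions and would make the slope understate a permeability rise, so the proposed reading is plausible there. In rims, however, dilation or remodelling could add surface, and the claimed progression needs both steps to hold.

Could the Patlak intercept rescue us? It estimates plasma volume, but a cylinder's surface is twice its volume divided by its radius, so we would still need vessel calibre. Adjusting for age, sex and blood pressure cannot supply that regional information, and a second cohort would reproduce the same ambiguity.

We can be fairly confident, then, that the study would not establish the statement as worded. We should report that contrast leakage per tissue volume, the permeability–surface area product, rises towards lesions, and present increasing wall permeability as a hypothesis behind the trial.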